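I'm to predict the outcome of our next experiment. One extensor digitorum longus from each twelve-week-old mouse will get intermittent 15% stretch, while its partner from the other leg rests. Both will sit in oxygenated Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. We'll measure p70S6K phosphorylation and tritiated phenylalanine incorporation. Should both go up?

Variation between mice is the usual fear, but each animal provides its own control.

I'm less comfortable that we're raising demand without knowing whether supplies can follow. Plenty of fuel doesn't guarantee enough of everything else, and an indirect indicator may keep climbing after production has stalled. Ammonia-oxidising archaea given extra ammonium without extra pyruvate can stop growing, probably because pyruvate runs out, while their nitrite goes on accumulating. Our phosphorylation could be as misleading as that nitrite, with incorporation lagging like the cell count. We might then claim that mTOR activation does nothing for translation.

For this preparation, that split is a known risk. I expect more phosphorylation and little or no detectable extra synthesis in the buffer, despite its supplements. In high-glucose DMEM, both rise. It has more amino acids, plus vitamins, but which ingredient counts is unknown, so I won't gamble on one additive. I'll propose DMEM throughout, refreshed every 30 minutes, with both endpoints measured in it. Only a rise in incorporation will satisfy me that the bath is adequate.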